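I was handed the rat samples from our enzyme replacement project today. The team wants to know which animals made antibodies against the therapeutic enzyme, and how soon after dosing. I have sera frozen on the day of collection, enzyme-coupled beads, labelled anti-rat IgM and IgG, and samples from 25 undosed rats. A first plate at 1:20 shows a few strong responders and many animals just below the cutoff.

I can't trust those negatives yet. Active complement can suppress bead signals severalfold, hiding weak responders while strong ones stay positive. Diluting might rescue abundant IgG, but probably not scarce IgM. I'll heat aliquots at 56°C for 30 minutes, then test them at 1:20 beside unheated portions. Their cutoff for each isotype will be the mean plus three standard deviations of identically heated undosed sera. Other labs report mixed results, and rats may differ from mice, so I'll keep heating only if it separates weak responders from negatives better.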